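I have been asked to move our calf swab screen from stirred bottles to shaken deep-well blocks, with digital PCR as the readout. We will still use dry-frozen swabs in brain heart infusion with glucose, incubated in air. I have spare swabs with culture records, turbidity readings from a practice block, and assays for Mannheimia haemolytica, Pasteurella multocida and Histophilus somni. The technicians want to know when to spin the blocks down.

Turbidity will mostly tell me when the dominant bacteria finish, and digital PCR cannot count growth I have cut short. H. somni stays on my panel, since it can grow from swabs without added CO₂, though late. I will sample known positives and negatives at zero, then every two hours from 8 through at least 16. I will plot each species' copies per nanogram separately by culture status and pick the time when the positives are jointly highest. Fourteen hours is my starting guess, but support for it is slim and blocks aerate differently, so my own curves will decide.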